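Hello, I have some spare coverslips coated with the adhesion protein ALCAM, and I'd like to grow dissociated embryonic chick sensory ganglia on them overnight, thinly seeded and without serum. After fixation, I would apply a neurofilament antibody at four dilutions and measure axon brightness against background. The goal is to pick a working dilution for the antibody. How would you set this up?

Your images will come from antibody binding inside fixed cells, with the coating serving only to hold them.

Trouble arises when ALCAM itself is being judged. In these chick cultures it gives no longer axons than bare glass, despite supporting growth on a nonstick background. Labs get differing results there, so that question requires checking one's own blanks and doses.

For choosing a dilution, it doesn't matter what anchors the cells. Use your coverslips, include the usual secondary-only control, keep exposure constant, and take the dilution with the best signal relative to background.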